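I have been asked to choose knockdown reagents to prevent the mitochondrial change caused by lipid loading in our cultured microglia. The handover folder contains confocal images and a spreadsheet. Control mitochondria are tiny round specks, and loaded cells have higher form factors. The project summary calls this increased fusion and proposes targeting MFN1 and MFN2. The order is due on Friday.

My choice of target depends on whether these mitochondria grew or broke up, and the spreadsheet cannot tell me. Specks score near the floor of 1 on perimeter²/(4π × area). Budding would lift that number too. If loading causes fragmentation, suppressing the mitofusins could worsen the change I am meant to prevent.

I will look through the high scorers for necks, buds and clusters today, but I need sizes before ordering. I will request electron microscopy at the same loading time, covering several independent cultures and about 100–150 mitochondria per condition. Then I will measure each profile's longest dimension and compare histograms and culture means, since individual slices can mislead.

Longer profiles with smooth, connected tubules would justify testing MFN1 and MFN2. Smaller profiles would steer me toward the fission protein DRP1 and toward checking mitophagy. I cannot assume that outcome, because the evidence for it is thin and comes from another cell type.

I will ask to postpone the order and change the summary to "reduced circularity, with size still to be measured."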